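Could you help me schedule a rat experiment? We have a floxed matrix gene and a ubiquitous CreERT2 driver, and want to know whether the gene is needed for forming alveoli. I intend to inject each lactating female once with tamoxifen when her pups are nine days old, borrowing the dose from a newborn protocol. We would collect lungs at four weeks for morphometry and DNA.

First find out whether that dose deletes your gene at nine days. In mouse kidney, one maternal injection gives roughly 20–30% measured Pkd1 deletion in newborns, but only about 1% at your intended age. If that reflects age-related changes in Cre activity or locus accessibility, rat lung could follow quite a different timetable.

Dose separate litters on days 2 and 9. Take about three Cre-positive flox/+ pups per group from different litters, add uninduced controls, and collect all lungs at four weeks.

Run duplex droplet digital PCR with one amplicon inside the floxed segment and one outside. Percent deletion is 200 × (1 − R/R0), where R is the inside/outside ratio and R0 is that of wild type. Retained excision circles make this read low, so confirm both ages with a calibrated assay across the recombined junction. For day 9, aim to resolve 1% or less, pooling wells to 100 junction positives and taking the detection limit from undeleted DNA.

Keep day 9 if deletion is sufficient to test your hypothesis. Otherwise, bring the injection forward and measure again.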